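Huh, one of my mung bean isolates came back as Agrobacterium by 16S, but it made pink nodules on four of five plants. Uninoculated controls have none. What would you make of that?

My best bet is a mixed culture, with Agrobacterium hiding a slow Bradyrhizobium, mung bean's usual partner. Agrobacterium often lives inside nodules and would dominate both the plate and the PCR. In order of likelihood:

1. The culture is mixed. Partners can stay together through streaking and nodule passage, so vortex a colony at maximum speed for five minutes in buffer with sodium deoxycholate. The safe concentration is uncertain, so try a dilute series alongside plain buffer and 0.05% Tween 80. Dilution plate on yeast mannitol agar with bromothymol blue, and keep at 28°C for 10 to 14 days. Purify any tiny, late colonies that turn the medium blue.
2. A rhizobium got in during inoculation, or tubes were swapped. Clean controls don't exclude either, so resequence the actual inoculum and repeat with sterile broth controls.
3. The isolate really nodulates. Partial 16S can confuse Agrobacterium with Rhizobium, and occasional agrobacteria carry symbiosis plasmids. Sequencing recA and atpD will place it.

The most direct test is to see what's in those pink nodules. Surface sterilise a few from each plant, crush and plate them, and sequence nodC from both the crushes and your original stock. Bradyrhizobium nodC in both strongly suggests a mixture, although PCR can miss a rare partner in the stock.

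If Agrobacterium purified after dispersal still carries nodC, nodulates and is the only colony type recovered from the nodules, it's worth sequencing the genome. Freeze some of the original culture first, since cleaning it up could lose your nodulator.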